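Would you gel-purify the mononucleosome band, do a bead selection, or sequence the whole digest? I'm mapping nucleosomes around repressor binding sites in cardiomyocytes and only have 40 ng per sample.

I'd do a bead selection. With 40 ng, you could easily lose half your material in a gel, and a tight cut biases against nucleosomes that are slightly over- or underdigested. It also discards the short fragments that may carry your repressor's footprint.

Make the library from the whole digest and select afterwards, so that the losses come after amplification. Clean the digest with a small-fragment column or about 2x beads, put 10 to 20 ng into a low-input ligation kit without shearing, and keep the rest as a backup. Dilute the adapter as the kit recommends, skip its size selection, and start with six to eight PCR cycles.

With full-length adapters, mononucleosome libraries run at about 270 to 290 bp and dinucleosomes at about 450 bp or more. Add roughly 0.6x beads and keep the supernatant, then bring that to about 1.2x in total and keep the beads. Try the ratios on a spare library first, since cutoffs vary, and save the first beads until you've seen the trace.

Sequence paired-end, with 50 bp reads, and do the fine selection computationally, taking about 130 to 180 bp for nucleosomes and examining fragments under 100 bp separately. If your repressor forms a large complex, as REST does, it may protect nearly nucleosome-sized fragments in a light native digest. This varies between protocols, so plot fragment length against distance from the motif. If a cluster sits on the motif at about 122 to 137 bp, track it separately and use about 162 to 188 bp for flanking nucleosomes. Around 50 to 100 million pairs per sample is reasonable for profiles averaged over many sites in mouse or human. Individual sites need several hundred million, or target capture.

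Sequencing the whole digest is better if it's already about 80% mononucleosomes, or if footprints are a priority, in which case use the column for the initial cleanup. I'd only use a gel on the amplified library, if adapter dimers or larger fragments survive the beads.

Before starting, run about 1 ng of each digest on a high-sensitivity Bioanalyzer or TapeStation assay and check that the ladders match. Differences in digestion can look just like occupancy changes at regulatory sites, and size selection won't correct them.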